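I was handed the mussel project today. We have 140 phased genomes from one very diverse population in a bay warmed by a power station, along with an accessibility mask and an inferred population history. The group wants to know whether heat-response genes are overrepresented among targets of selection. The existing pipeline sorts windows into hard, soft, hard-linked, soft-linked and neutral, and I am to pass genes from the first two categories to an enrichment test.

A favored haplotype that has spread only partway shares the population with many diverse haplotypes, and so does a haplotype on the shoulder of a finished sweep. Our pipeline knows only finished sweeps. I should therefore expect it to file most partial hard sweeps under linked, even when they are dead center. Keeping the soft calls will rescue very few.

That matters because adaptation to the warm water may still be under way. I could discard the very genes we are asking about and then find no enrichment. The gene list needs rebuilding first.

1. I will expand the labels to nine by adding partial hard, partial soft and their two linked counterparts. This is the change that counts most. I will begin with 2,000 simulations apiece under the bay's history.
2. Each region gets 11 subwindows, with selection in the sixth or, for linked labels, in one of the others at random.
3. I will draw final frequencies for partial sweeps uniformly from 0.20 to 0.99, and let soft sweeps begin at up to 0.20.
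4. The simulations get our mask and our estimated rate of ancestral-allele errors.
5. I will compute diversity, frequency-spectrum and linkage statistics, plus iHS and SAFE summaries, which our phasing permits. On its own, iHS locates targets poorly.
6. I will normalize each statistic across subwindows, stack related ones together, and train a convolutional network.

Labs have had mixed results here, so I will run both models on held-out simulations and tabulate calls separately for each sweep type and position. I expect to recover roughly three quarters of partial hard sweeps with little harm to the old classes, but to misclassify about half of partial soft ones.

Then I can test enrichment using all four directly selected classes, permuting genomic blocks to respect gene clustering. I will repeat the test with adjacent windows included, since localization is imperfect, and examine influential loci for introgression or balancing selection.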